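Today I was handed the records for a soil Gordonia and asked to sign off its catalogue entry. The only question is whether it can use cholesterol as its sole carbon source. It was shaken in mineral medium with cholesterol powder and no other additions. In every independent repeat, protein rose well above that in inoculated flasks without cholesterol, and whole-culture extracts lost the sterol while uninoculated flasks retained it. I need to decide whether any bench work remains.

Powder alone would worry me if the result were negative, since some strains use a particular steroid only with methyl-β-cyclodextrin or only with tyloxapol. I would then try each before scoring it. Here, however, growth and removal occurred together, repeatedly and against the proper controls. The powder evidently reaches this organism well enough, and one reproducibly positive condition settles the question. No further flasks are needed. I will sign off the entry as growth on cholesterol as sole carbon source, in mineral medium without a carrier.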